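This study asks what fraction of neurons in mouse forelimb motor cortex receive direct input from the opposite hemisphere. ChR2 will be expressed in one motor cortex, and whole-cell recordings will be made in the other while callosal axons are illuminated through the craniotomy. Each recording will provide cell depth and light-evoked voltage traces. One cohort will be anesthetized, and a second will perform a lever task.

Most investigators would first try the slice combination of micromolar tetrodotoxin (TTX) and 4-aminopyridine (4-AP). We will use 1 mM topical TTX alone. With strong illumination in vivo, direct EPSPs survive TTX while indirect ones are lost, so 4-AP would add a convulsant needlessly. A slice-level dose might also leave deep neurons firing and inflate the connected fraction.

1. In roughly 15 cells from the anesthetized cohort, we will measure baseline EPSP amplitude and onset latency. Stimuli will be 2 ms pulses, single and in short trains, at about 20 mW over a spot about 400 µm wide.
2. We will apply TTX and accept subsequent sweeps only after current injection has stopped evoking spikes.
3. We will repeat the stimuli unchanged. Cells retaining an EPSP will be scored as connected, and the others as having no detectable direct input.
4. In a subset, we will then apply 20 mM NBQX and 30 mM AP5 topically, which should abolish a synaptic response. Histology will check for opsin-expressing cell bodies near the recording site, since these could imitate callosal input.
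5. We will choose the pre-drug latency that best separates the two classes, anticipating about 5 ms. Substantial overlap will mean continuing to classify with TTX.
6. Otherwise, cells in the lever cohort will be classified by that cutoff, without drugs and under identical illumination. The connected fraction will be the number scored as connected divided by the number tested.

The approach has been validated for few pathways, and the minimum TTX dose is unknown. Weak connections may be missed, which we will state alongside the estimate. Where possible, we will compare our depth profile with known callosal connectivity. Dimmer light, weaker expression or deeper targets will require recalibration. If this established direct projection gives no responses in TTX, we will examine illumination and expression before considering 4-AP.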